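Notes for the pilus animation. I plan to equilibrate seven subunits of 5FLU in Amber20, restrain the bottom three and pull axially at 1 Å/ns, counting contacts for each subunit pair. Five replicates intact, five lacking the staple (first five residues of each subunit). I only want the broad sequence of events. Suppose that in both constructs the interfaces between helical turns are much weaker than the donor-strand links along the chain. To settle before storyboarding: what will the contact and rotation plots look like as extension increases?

Both constructs should uncoil before the chain comes apart. After a short elastic stretch, contacts between turns (mainly subunits n and n+3) will fall in steps, probably starting at the pulled end, while donor-strand contacts between consecutive subunits stay high. Rotation traces will shift as each freed subunit swings towards the pulling axis, then level off. The restrained three will stay flat. Without the staple, expect fewer starting contacts and possibly earlier opening, but the same sequence.

The reason is that the weak interfaces yield first, and each opening releases length that relieves the load on the chain.

Could the speed dictate this pattern? Pulling at 1 Å/ns is far faster than in experiments, so it will inflate forces and may shift or blur individual steps. To change the story, though, it would have to make donor strands fail before much weaker interfaces, which is implausible with that gap in strength. Both constructs also share the same speed. I can storyboard stretching, turns peeling apart, subunits swinging out, and finally an extended, connected chain.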